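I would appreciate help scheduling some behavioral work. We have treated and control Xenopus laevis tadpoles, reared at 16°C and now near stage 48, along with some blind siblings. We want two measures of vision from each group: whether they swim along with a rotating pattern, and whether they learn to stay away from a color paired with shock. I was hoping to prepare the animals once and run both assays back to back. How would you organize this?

Take food away from every group 24 hours before the pattern test. Satiated tadpoles tend to stay put, which leaves you no direction to record. Avoidance training requires fed animals, so a single preparation cannot serve both assays.

On the first day, finish the last meal and move the tadpoles into clean medium, since they keep filtering whatever is suspended around them. Label the tanks so that nobody feeds them that evening or the next morning.

On the second day, place groups of three to five in 15 cm dishes of food-free medium. Show triangles beneath them, traveling near the rim at about 18 degrees per second. Wait 15 minutes, then classify each animal as clockwise, counterclockwise or other (stationary, crossing the middle or colliding). Run the pattern the opposite way for 15 minutes, classify again, and take the mean of the two following fractions. Return food immediately.

Interpret the scores with this relationship:

Fraction following = fraction scorable × fraction of scorable animals following.

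Inactivity lowers the first factor and can make a sighted group resemble your blind siblings, which sometimes circle the right way by luck. Removing inactive animals from the analysis costs you sample size. If sighted controls score low, tally the stationary ones and inspect for leftover food before questioning their eyes or the display.

Allow a day or two of ordinary meals next. That recovery period is reasonable but has not been tested. On training day, feed just before the session and keep food in every arena throughout, because hunger prevents these animals from learning the task.

Both feeding rules reflect working practice, and neither the size of the effect nor the best fasting time is known. Before committing the cohort, put a few animals through the fast and make sure that most swim and stay in good condition.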